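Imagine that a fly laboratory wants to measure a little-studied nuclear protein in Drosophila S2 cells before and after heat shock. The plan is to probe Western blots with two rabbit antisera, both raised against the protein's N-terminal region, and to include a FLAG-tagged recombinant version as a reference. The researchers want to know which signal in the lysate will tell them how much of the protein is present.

An antibody reports everything it binds, so the signal at any gel position is the sum of target and off-target contributions. If a knockdown leaves a fraction f of the target protein and changes nothing else, then

control signal = target + off-target

knockdown signal = f × target + off-target.

The difference is (1 − f) × target. Purely off-target bands therefore stay put, and even partial depletion can reveal the real one.

Agreement between two antisera provides no such separation, since both may bind other proteins. Nor does proximity to the standard, because tags can alter migration. Both clues can mislead for mammalian Bcnt/Cfdp1, though whether this fly protein behaves similarly is unknown.

The assumption that nothing else changes is imperfect, because knockdown can alter other transcripts, including housekeeping ones. That is why you need total protein staining and an antibody against an unrelated region, even if you must raise one.

Deplete the target by RNAi, verify the RNA loss, and blot equal loads of control and depleted lysate. Examine faint bands too. Measure the band that weakens with every antibody, and assign none if none falls.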